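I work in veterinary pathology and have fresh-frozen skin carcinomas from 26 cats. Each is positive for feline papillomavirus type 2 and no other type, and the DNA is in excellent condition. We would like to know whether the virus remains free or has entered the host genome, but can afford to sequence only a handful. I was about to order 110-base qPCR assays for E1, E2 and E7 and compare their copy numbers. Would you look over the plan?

A viral break lowers a qPCR count only when it disrupts the stretch being amplified. Your two test assays would inspect 220 bases of a genome around 8 kb long, so a tumor with an opening elsewhere, including the capsid genes, could pass as having only free virus.

Use the feline virus's own map to lay about five probe-based amplicons, each 1–2 kb, end to end from E1 through L2 and L1. Add a comparably sized E6/E7 reference. Allow longer extension, and give every reaction its own well, dilution curve and efficiency check. For each tumor, express all five counts relative to E6/E7 and judge by the smallest, since one depleted segment is enough to suggest integration.

The human-virus thresholds are below 0.1 for integrated, 0.1–0.9 for mixed and above 0.9 for presumed episomal. Treat these as untested in cats, and adjust them using repeated measurements of intact controls. Spend your sequencing budget checking that depleted segments correspond to host junctions, because deleted circles also lower ratios. Heavy viral loads and complete tandem insertions can still produce false negatives.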